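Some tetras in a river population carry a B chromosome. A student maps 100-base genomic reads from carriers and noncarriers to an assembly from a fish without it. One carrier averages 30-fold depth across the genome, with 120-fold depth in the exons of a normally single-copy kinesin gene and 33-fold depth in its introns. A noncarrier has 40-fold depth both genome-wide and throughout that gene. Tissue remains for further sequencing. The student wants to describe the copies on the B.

Question 1. What do the depths establish?

Divide each depth by its sample's genome-wide mean, then divide carrier by noncarrier. The exon ratio R is 4, and the intron ratio is 1.1. Using the exons, 2R − 2 gives about six extra copies. Poor noncarrier coverage would inflate this estimate, but here it is normal.

The structure remains unknown. Retrocopies lack introns, while complete duplicates may have introns so divergent that short reads fail to align. Both raise exon depth alone. Even sharp boundaries do not decide it, because conservation can change abruptly near splice sites.

Question 2. How should the student determine the structure?

Obtain long reads from carriers and noncarriers and map them with a genomic aligner. Carrier excess across exons and introns, with many more intronic variants, indicates complete duplicates. This suggests older copies whose exons experienced purifying selection, although it does not demonstrate function.

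Next, realign candidate reads, including clipped and unmapped ones, with a splice-aware aligner such as GMAP. Genomic reads that join exons directly support a retrocopy. Standard NGM-LR or BLASR settings can miss these, so a lack of excess in the first pass does not exclude one. Run the passes separately, because splice-aware alignment can leave most ordinary genomic reads unmapped.

Finally, check that the proposed structure explains every alignment and recurs in other carriers. Both errors are known from limited examples, and their frequency is unmeasured, so compare read types for each candidate gene.

Question 3. What if long reads are unaffordable?

Search the short reads for carrier-specific exon-exon junctions. Assemble the clipped ends and unmapped mates of exonic reads to see whether they enter the next exon or divergent intronic sequence. Clipping alone fits either structure. These checks follow from the mechanism but are less established than comparing read types. Without structural evidence, report amplified exons consistent with either retrocopies or complete copies with divergent introns.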